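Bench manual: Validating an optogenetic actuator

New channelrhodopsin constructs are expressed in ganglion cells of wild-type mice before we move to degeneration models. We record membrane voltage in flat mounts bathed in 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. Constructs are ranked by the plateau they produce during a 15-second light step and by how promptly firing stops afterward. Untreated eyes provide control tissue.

These retinas still have working cones, and 40 μM DNQX may not fully disconnect them from the OFF pathway. Residual signaling can hyperpolarize a ganglion cell during light and trigger a burst afterward, making a good actuator seem weak and slow to close.

1. Include 1 μM ACET when ranking constructs. It blocks GluK1 kainate receptors, the likely route of the leak.
2. Check untreated tissue first, since the evidence covers few cells and other labs report mixed outcomes. Record in plain medium, then add L-AP4, then D-AP5 with DNQX, and lastly ACET. Include ON cells, which may conceal OFF input.
3. Test roughly 11 to 13.5 log photons/cm²/s, plus your working intensity. Compare the lower voltage envelope in the final five seconds with baseline, and inspect offset firing. Population spike counts alone may overlook the leak.
4. Run controls of equal duration without ACET, because delayed action of the other drugs could mimic its effect.
5. Note any slow, lingering depolarization that survives ACET in untreated cells, because melanopsin could also inflate a construct's score.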